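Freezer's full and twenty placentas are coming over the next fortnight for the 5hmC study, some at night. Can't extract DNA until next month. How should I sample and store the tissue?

I'd put small pieces into RNAlater and refrigerate them. It preserves DNA as well as RNA for about a month at 4°C, 5hmC is stable, and night staff need only prefilled, labelled tubes.

1. Sample within an hour or two of delivery where possible. Otherwise, refrigerate the placenta in a sealed container and sample in the morning. Ask the ward not to add formalin.
2. Choose four sites midway between the cord insertion and the edge, avoiding infarcts, clots and calcification. Trim about 2 to 3 mm off the maternal surface to remove decidua, then take villous tissue at a consistent depth, since 5hmC varies with cell type.
3. Rinse in cold PBS until it runs nearly clear, then blot, to limit maternal blood contamination.
4. Cut pieces under 5 mm thick and submerge about 100 mg in at least 1 mL of RNAlater. Take two tubes per site so you have a spare.
5. Store at 4°C, recording delivery and sampling times, delivery mode, gestational age and fetal sex.
6. If any will wait beyond four weeks, move them to a borrowed shelf at minus 20 or minus 80°C, any time after an overnight soak. All 160 tubes fit in two standard boxes.
7. At extraction, blot off the preservative, digest about 20 mg thoroughly with proteinase K and include RNase. Mix study groups across extraction batches.

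If the wait may run longer and no freezer space is likely, use DNA/RNA Shield instead, at about ten volumes, as it keeps DNA for months at room temperature. It lyses cells, so fix a separate piece if you want histology. Snap freezing is better if you also need proteins or metabolites, but only with reliable storage and night access to liquid nitrogen or dry ice.

Use one method for all twenty, and tape a one-page picture guide to the collection kit so everyone samples alike.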